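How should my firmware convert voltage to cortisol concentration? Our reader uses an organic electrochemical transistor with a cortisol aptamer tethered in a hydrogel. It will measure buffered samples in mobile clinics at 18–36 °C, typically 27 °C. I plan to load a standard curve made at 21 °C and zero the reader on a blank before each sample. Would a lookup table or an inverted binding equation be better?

Most people would subtract the blank and invert that one curve, but either implementation could then return badly wrong concentrations. On this platform, cortisol can lower the output near 20 °C, do nothing in the upper twenties and raise it near 35 °C, perhaps because temperature alters the unbound aptamer's fold. The pattern depends on the sequence. The blank barely moves, so zeroing neither detects nor corrects it.

Get these measurements before writing the conversion.

1. On one device in your sample buffer, run a blank, a mid-range dose and a near-saturating dose in triplicate at 18, 21, 27 and 36 °C. The middle dose catches affinity changes that saturation hides.
2. Run a nonbinding strand at each temperature. Calculate the specific response S as the aptamer's dose-minus-blank voltage less the same difference for that strand.
3. Compare the sign and size of S across temperatures. A single unregulated calibration is acceptable only if both stay constant at both doses.
4. If they change, map the response at 18, 21, 25, 30, 35 and 37 °C, noting its direction and fitting a separate curve wherever there is a signal. Should the aptamer seem dead, ask for titration calorimetry before anyone calls it a nonbinder, since it can bind in solution without producing a voltage change.

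For a temperature-dependent response, my first attempt would be to keep the aptamer and thermostat the cell where the signal is strong, whether positive or negative. Calibrate at that setpoint. If a simple binding curve fits, use c = K × S/(Smax − S), where K is the half-response concentration and Smax is the signed plateau, accepting only 0 ≤ S/Smax < 1. A lookup table would serve equally well.

Add a temperature input now, and have the firmware report concentrations only within the range you have verified.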